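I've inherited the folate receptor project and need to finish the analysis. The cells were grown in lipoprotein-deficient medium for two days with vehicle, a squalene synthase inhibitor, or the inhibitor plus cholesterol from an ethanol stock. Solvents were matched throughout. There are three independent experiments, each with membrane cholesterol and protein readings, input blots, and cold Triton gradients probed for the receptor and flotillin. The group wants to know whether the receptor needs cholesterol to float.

The usual approach is to confirm that cholesterol fell and take rescue as support for its role, which can overcredit cholesterol when the depleting agent is methyl-β-cyclodextrin. That reagent can pull out phosphatidylcholine and sphingolipids, even while bulk cholesterol looks unchanged. Extra cholesterol might then restore membrane order without replacing what was taken. Findings differ among labs, so anyone using it should measure those classes in their own cells.

Does that concern reach these dishes? Cholesterol was lowered by blocking its synthesis and resupplied from ethanol. No cyclodextrin touched the cells at either stage, so there is no unintended extraction to account for. Reducing synthesis is in fact the independent test I would request after a cyclodextrin result. I can go ahead with the data I have.

First, I'll express membrane cholesterol per milligram of protein and calculate the fractional loss as 1 − inhibitor/vehicle for each experiment. I'll also see whether the supplemented cells are back near the vehicle level.

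Second, I'll compare total receptor and flotillin on the input blots. Two days is long enough for abundance to change, and I need to distinguish having less receptor from having it in a different place.

Third, using exposures in the linear range, I'll sum each protein's signal in the buoyant fractions and divide by its signal across the whole gradient. The same fractions will count as buoyant in every condition.

Fourth, I'll compare those shares within each experiment and plot all three replicates.

If the inhibitor lowers both cholesterol and the receptor's buoyant share, and the supplement brings both to baseline, I'll report that the data support cholesterol-dependent association with detergent-resistant membranes. I'll keep the claim to association, since these gradients don't test folate uptake.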